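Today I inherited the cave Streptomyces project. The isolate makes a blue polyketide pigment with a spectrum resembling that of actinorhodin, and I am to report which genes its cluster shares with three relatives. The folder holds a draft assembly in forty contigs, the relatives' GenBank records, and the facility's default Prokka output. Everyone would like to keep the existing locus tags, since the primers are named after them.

My report will make claims about absence, so I need to know what could have been filtered out. Prokka throws away coding sequences that collide with RNA predictions, however doubtful, on either strand. If I pass its output along, antiSMASH will accept the shortened gene list even with gene finding enabled.

So I'll start from the contigs:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir cave contigs.fa`

The relatives might carry the same hole, so their DNA gets identical treatment, with curated names retained. Protein similarity and gene order will define my rows. The tags can go back on by coordinates and strand, and I'll highlight calls unique to either route.

Each blank then needs tblastn and a look at the interval. A solitary tRNA where an enzyme belongs would send me to Prokka's log. If the frame is whole and conserved, I'll enter it as present with an annotation conflict. Broken frames are disrupted, and positions beyond contig ends are unresolved. I don't know how common these losses are, so I'll check every blank.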